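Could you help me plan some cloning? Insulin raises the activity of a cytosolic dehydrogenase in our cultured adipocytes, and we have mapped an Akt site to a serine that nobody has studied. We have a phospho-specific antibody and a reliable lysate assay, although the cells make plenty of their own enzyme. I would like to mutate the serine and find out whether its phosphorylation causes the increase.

A quick alanine experiment could make phosphorylation look essential when you have simply broken the enzyme, and endogenous activity could hide the damage. I would proceed as follows.

1. Make alanine and glutamine versions together. At PLD1 Ser-505, glutamine is the informative replacement because it retains the basal activity that alanine reportedly destroys. That is a lone precedent, so your measurements must decide.
2. Silence the endogenous dehydrogenase and express resistant constructs at equal levels.
3. Without insulin, measure mutant (M), wild type (W) and empty vector (V). The retained fraction is (M − V)/(W − V).
4. Commit to a mutant near one, allowing for replicate variation, before seeing insulin responses. If both are low, they cannot answer your question. Both may be damaged, or resting activity may itself need the phosphate.
5. Compare your choice with wild type, with and without insulin, reporting absolute activities and fold changes. Add a catalytically inactive control and a glutamate version, which may mimic phosphorylation.

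An intact baseline with no insulin response supports your idea, provided Akt still activates and the phosphorylation signal drops.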